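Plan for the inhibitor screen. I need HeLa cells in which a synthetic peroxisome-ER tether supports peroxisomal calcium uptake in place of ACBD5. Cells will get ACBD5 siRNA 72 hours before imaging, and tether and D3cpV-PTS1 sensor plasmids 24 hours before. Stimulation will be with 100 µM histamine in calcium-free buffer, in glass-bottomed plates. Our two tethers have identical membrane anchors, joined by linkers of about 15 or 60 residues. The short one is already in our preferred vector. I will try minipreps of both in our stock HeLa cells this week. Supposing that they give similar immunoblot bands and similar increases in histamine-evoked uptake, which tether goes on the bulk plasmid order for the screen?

The two constructs share anchors, and similar bands would argue against a large expression difference, even if their vectors differ. Miniprep quality could affect transfection, but is unlikely to reverse the choice. Histamine in calcium-free buffer draws on ER stores for both, so extracellular influx is not a concern either.

The larger difference is between this week's cells and the screening cells. Stock HeLa cells still have ACBD5, which binds ER VAP proteins and holds peroxisomes against the ER. Both tethers will therefore be tested where contacts already exist. In the screen, they arrive after two days of knockdown and must establish contacts with much of that support gone. Equal increases this week would show that both can enhance uptake alongside ACBD5, without showing that either replaces it. An empty-vector control would not expose that gap.

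Linker length bears directly on this. Fifteen residues reach only about 5 nm fully extended, while sixty can reach about 20 nm, although a flexible chain usually spans much less. The short tether could work by catching and tightening membranes that ACBD5 has already brought close, then struggle once those encounters become rare. The longer one has a better chance of bridging the membranes unaided.

Against that, a tighter junction could transfer calcium better, and residual ACBD5 or other contacts might be enough to seed it. But your supposed result shows no uptake advantage for the short linker, and indicates that the long one permits useful transfer. That leaves vector convenience, which is worth little against the risk of a weak signal throughout a screen.

Order the tether with the 60-residue linker. The short one risks depending on the ACBD5 you will remove. I am moderately confident, since this rests on geometry and the stock-cell comparison cannot establish rescue. Before adding inhibitors, confirm that the long tether restores uptake in ACBD5-depleted cells relative to empty vector.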